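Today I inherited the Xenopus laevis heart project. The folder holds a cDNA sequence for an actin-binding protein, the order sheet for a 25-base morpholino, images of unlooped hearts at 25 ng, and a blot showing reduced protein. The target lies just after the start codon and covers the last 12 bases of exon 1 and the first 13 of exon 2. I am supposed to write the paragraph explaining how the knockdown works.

I can't write "translation blocker" yet. Either half could pair beside a splice site, and about 12 bases can cause intron retention, though evidence is sparse. The blot would look the same. Moving inside an internal exon would instead risk skipping, even over a start codon.

I'll run RT-PCR from exon 1 to exon 3 at 25 ng, looking for longer and shorter products and adding an intronic primer if intron 1 is long. I need DNase-treated RNA, reactions without reverse transcriptase, and control-injected siblings. Then I'll sequence new bands and measure normal message against a reference transcript.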